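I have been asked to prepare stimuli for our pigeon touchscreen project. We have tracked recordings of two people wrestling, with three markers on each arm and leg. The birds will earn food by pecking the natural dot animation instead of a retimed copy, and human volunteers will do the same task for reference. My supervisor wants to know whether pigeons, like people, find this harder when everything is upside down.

Even people show almost no inversion cost when the retimed figure keeps its limbs intact, perhaps because it still passes for a person. If I simply slide whole arms and legs in time, a flat result in pigeons will say little about species differences.

So I need shoulder, elbow and wrist to disagree, and likewise hip, knee and ankle. I'll show three random limbs per wrestler and no head. With S near 1.5 seconds and k controlling difficulty, I'll draw three offsets from −kS/2 to +kS/2. Every limb gets that same trio, newly shuffled among its joints. The retimed segment will be chosen independently of the natural one, and dots will live about 120 milliseconds to discourage tracking.

I'll estimate k at 75 percent correct for each orientation, flipping both animations together. My volunteers should need about twice as much scrambling upside down, and I'll verify that first. I can't assume the same for birds, so I'll also pilot them with one offset per whole limb, which matches the total perturbation.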